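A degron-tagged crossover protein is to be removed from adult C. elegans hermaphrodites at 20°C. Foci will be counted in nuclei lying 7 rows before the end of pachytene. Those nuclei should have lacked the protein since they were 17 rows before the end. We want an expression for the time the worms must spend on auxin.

Split the journey at row 12, where late pachytene begins, because nuclei slow as they advance. They cover about 1.2 rows hourly in early prophase, 0.79 in mid-pachytene and 0.57 in late pachytene.

Crossing one row takes 1/speed hours, and successive crossings add, so time = Σ(rows ÷ local speed). Here, 5/0.79 + 5/0.57 gives about 15 hours, plus the depletion lag. Assuming one row per hour would allow only 10.

These speeds are approximate, so ideally confirm them by photoconverting nuclei in each segment and dividing their displacement by elapsed time.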